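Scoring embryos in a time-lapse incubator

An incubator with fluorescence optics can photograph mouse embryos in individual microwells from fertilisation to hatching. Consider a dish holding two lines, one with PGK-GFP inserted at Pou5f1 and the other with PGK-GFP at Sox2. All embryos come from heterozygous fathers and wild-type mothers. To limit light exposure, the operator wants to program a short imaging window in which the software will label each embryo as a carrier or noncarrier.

Most operators would first choose one early window for the whole dish, since PGK is called constitutive. However, an inserted PGK reporter can follow its host gene's timing, appearing around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2. Imaging only morulae could therefore label nearly every Sox2 carrier as wild type.

Program a separate window for each locus. Start from the stage when the embryo strongly transcribes the host gene, ignoring maternal RNA and trace expression. Predict the positive fraction as p = t × d, where transmission t is 0.5 and d, the detectable fraction of carriers, rises from near zero to near one across onset. Here, try morulae for Pou5f1 and about embryonic day 4.5 for Sox2.

This prediction rests on qualitative evidence from two loci, and fluorophore properties may also matter. Calibrate it by tracking individual embryos beside noncarriers and then genotyping them. Adopt the earliest window that separates carriers cleanly. In routine runs, substantially fewer than half scoring positive suggests missed carriers.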